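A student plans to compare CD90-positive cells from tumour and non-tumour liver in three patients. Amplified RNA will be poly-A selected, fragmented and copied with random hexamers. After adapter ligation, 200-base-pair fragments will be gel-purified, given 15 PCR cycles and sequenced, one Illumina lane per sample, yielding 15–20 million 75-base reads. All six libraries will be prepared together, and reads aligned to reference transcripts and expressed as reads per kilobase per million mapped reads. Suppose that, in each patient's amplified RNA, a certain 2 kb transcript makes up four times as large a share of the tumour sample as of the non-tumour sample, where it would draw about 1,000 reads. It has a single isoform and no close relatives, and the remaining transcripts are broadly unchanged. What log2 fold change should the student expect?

I start from the fact that the fourfold difference is already present in the amplified RNA, so only the later steps can distort it. Fragmentation, hexamer priming, gel selection and PCR all favour some sequences over others. But I am comparing the same sequence in libraries made together, so its recovery factor should appear on both sides of the ratio and cancel, as does the 2 kb length. To move the answer by half a log2 unit, recovery would have to differ by about 40% between samples, and I see no reason for that. A transcript drawing 1,000 reads is also far too scarce to saturate the PCR on its own.

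Poly-A selection makes me pause, because some amplification methods produce antisense RNA, which oligo-dT captures poorly. The strand is worth confirming before making libraries. Here, though, the transcript is stated to yield about 1,000 reads, and both samples undergo the same selection, so I have no grounds to expect a tumour-specific loss.

Then I wonder whether the denominator is comparable. Reads per million can mislead when abundant transcripts change, but the rest are broadly stable, and this one rises only from roughly 60 to 240 reads per million. Differences in lane depth are divided out, and with one isoform and no close relatives, its reads should be assigned cleanly.

At equal depth, I therefore expect about 4,000 tumour reads against 1,000 non-tumour reads, giving a log2 fold change of about +2 in each patient. Counting noise alone contributes a standard deviation of roughly 0.05 log2 units, and library preparation will add a little, so values of roughly 1.8 to 2.2 would be unsurprising.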